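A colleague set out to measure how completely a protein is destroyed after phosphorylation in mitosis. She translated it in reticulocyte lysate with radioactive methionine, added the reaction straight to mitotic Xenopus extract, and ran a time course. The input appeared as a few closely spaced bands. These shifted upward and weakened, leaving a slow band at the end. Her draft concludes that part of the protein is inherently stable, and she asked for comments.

The input already contains several bands, which suggests that lysate kinases phosphorylated the protein before it met the extract. Where intermediate phosphorylation signals destruction and hyperphosphorylation protects, such protein reaches safety sooner. Some of her stable fraction may therefore come from the preparation.

The essential addition is a dephosphorylated portion run beside the untreated one. During the next translation, she should equilibrate desalting spin columns of about 6 kDa cutoff in 20 mM Tris-HCl, pH 7.5. She should then split the reaction and give one portion alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to leave only the fastest band. Free enzyme would contaminate the extract. A plain-bead incubation will reveal effects of warming or sticking.

Every portion then goes through a column, which takes out beads and unincorporated label. Kinases remain, so lysate content must be equal. She should add 2 µL of each, at similar radioactivity, to 18 µL of one extract at 25°C and withdraw 2 µL samples from zero to about sixty minutes, with interphase and proteasome-inhibited controls.

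The inputs belong in adjacent lanes, and lambda phosphatase treatment of immunoprecipitated protein will verify the shifts. The fraction remaining is the sum of all forms over the initial sum. If treatment delays the top band and lowers the endpoint, her draft underestimates degradation. If nothing changes, she can omit it.

To test protection itself, she can generate the top band in extract with 1 µM microcystin and dilute tenfold into fresh extract with or without the inhibitor. A reversibly protected form persists with it, but shifts down and is degraded without it.

She should replicate across extracts with the lysate lot, calcium and EGTA fixed. This effect is known from only one muscle transcription factor, and even there protection has not been established in cells.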